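Reading hastily, I would have called a transposon insertion false if only one of its ends appeared in PCR-based sequencing of pooled plants. Yet real insertions often look like that, even with deep sequencing, probably because local sequence affects amplification and alignment. Two ends present in equal numbers come out wildly unequal. My general note is that equal input promises little about output.

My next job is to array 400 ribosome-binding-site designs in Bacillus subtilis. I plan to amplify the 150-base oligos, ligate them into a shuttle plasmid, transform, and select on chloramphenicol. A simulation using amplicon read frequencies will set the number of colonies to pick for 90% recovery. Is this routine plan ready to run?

Not quite, because I would be counting before a step that can favour some sequences and collecting after it. My designs are like those insertion ends, cloning is the uneven passage, and picks are my reads. If some designs are depleted, I will collect duplicates of the others and fall short of 90%. The plant work can accept either end, but I have no second end to fall back on.

Cloning can severely skew even a balanced pool of equal-length oligos, and the reason is unsettled. Whether it does so in my Bacillus system needs checking, so the simulation is only a best case.

I will keep outgrowth short, scrape plates carrying many more colonies than I could pick, and sequence their plasmids with minimal amplification. I will rerun the forecast on those frequencies, with undetected designs at zero and a discount for imperfect clones, then pick from reserved plates. If it levels off below 90%, I will resynthesize the missing designs as a small pool, since further picking would barely reach them.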